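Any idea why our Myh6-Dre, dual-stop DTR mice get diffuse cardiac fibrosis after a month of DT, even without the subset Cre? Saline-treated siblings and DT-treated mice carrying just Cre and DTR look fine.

Most likely your cardiomyocytes express a little DTR. Myh6-Dre removes the rox stop throughout the myocardium, leaving only the loxP stop, and slight read-through could kill cells over a month of DT, even without visible reporter signal. Your Cre-only controls retain the rox stop, and both stops outside the subset, so they wouldn't show this.

Alternatively, abundant Dre may occasionally recombine loxP sites. PCR across that cassette in hearts from undosed Dre/DTR mice, alongside DTR qPCR. Transcript with an intact stop suggests read-through, while deletion suggests cross-recombination or unnoticed Cre, so regenotype too. DT-treated mice carrying only Dre will test whether the driver itself sensitises the heart.

Try two or three lower DT doses, checking troponin, collagen and target loss, and keep Dre/DTR controls in every cohort, with identical DT and any tamoxifen. If background damage still approaches the effect you expect, switch to a tighter allele or, for cross-recombination, an inducible Dre.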